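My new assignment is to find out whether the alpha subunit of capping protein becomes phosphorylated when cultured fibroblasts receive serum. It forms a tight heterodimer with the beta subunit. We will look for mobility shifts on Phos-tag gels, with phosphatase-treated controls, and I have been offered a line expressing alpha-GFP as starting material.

I want alpha untagged, because a fusion might suppress its phosphorylation and leave me with no shift to see. I will tag beta instead, purify the intact dimer, and check that the bait runs clear of alpha. Then I will measure the shifted, phosphatase-sensitive alpha as a fraction of all alpha recovered.

I am extrapolating from acetylation of one yeast septin, Shs1, so the offered fusion may be fine. I will trust it only if its shifted fraction matches that of native alpha.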